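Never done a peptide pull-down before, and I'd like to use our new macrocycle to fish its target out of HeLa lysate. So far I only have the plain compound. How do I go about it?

I would have a biotinylated version made and capture the target on magnetic streptavidin beads. Attach the biotin through a PEG spacer of about 4 to 12 units at a position that tolerates substitution. If the macrocycle came from a display selection, the end that was tethered is a reasonable first choice, though it may not tolerate a chemically different attachment. Order a matching inactive or scrambled control, and confirm that the tagged compound binds about as well as the plain one. If it is much weaker, move the biotin to the other end or another position.

Lyse the cells on ice in 50 mM Tris at pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease inhibitors, then spin at 16,000 g for 15 minutes. Allow about 1 mg of protein per sample at 2 mg/mL, roughly one confluent 10 cm dish. Check first that HeLa expresses the target and that it reaches the supernatant, since nuclear and membrane proteins may need more salt or another detergent. Omit reducing agents if the ring is a disulfide.

Load 25 µL of bead slurry with about 500 pmol of probe for 30 minutes, then wash away the excess, which would otherwise compete for target. Rotate with lysate for two hours at 4 °C. Run beads alone, the inactive probe, and lysate preincubated for 30 minutes with 10 to 50 µM plain macrocycle, matching DMSO throughout. That competition is your best evidence of specificity.

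Wash three or four times with 1 mL of cold lysis buffer, working quickly and changing tubes at the last wash to reduce background. Heat in SDS sample buffer and blot the input, unbound and eluted fractions. If the target is unknown, use mass spectrometry on triplicates, finishing with detergent-free washes and digesting on the beads.

If recovery is poor, use more lysate and shorter washes, and if background is high, try 300 mM salt. Micromolar binders may need a photocrosslinking probe. To start sooner, you can couple the plain compound to NHS-activated beads, provided it has a free amine that binding doesn't need.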